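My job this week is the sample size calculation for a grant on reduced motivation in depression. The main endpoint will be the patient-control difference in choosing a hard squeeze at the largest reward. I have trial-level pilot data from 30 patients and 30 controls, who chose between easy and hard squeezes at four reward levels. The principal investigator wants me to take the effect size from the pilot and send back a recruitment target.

The target depends on who contributes to that effect size. People who squeeze hard on every trial can be roughly threefold commoner among patients, concealing the very deficit we want to detect, and random effects may not fix that. Labs disagree on the pattern, so I will count them in each pilot group and report the contrast with and without them. Because dropping them selects on the outcome, the reduced estimate describes flexible responders only. I will prespecify both analyses, name the primary one, and budget for losing a quarter of patients.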